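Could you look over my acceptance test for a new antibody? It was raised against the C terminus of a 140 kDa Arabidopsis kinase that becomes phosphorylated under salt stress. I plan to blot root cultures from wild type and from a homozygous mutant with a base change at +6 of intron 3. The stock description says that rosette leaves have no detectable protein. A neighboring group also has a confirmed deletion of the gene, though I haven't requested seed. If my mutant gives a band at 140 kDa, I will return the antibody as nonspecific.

That test could make you return a good antibody, because a band in your mutant roots may be the kinase itself. Position +6 lies outside the two nearly invariant donor bases, and no coding sequence has been removed. Roots may produce some usable message even if leaves looked empty. Mice offer a precedent in Atchoum, a +6 allele reported to eliminate GCN2 from macrophages, whose fibroblasts contain it whether irradiated or not. Nobody can infer your plant's behavior from that, so plan for a band and check as follows.

First, request the deletion seed. This matters more than anything else, because the deletion is the control that can tell you whether the antibody is specific.

Second, work out what skipping exon 3 would do. If the frame is preserved, your C-terminal epitope survives. At about 0.11 kDa per codon, losing 25 codons would remove less than 3 kDa, which you may not resolve at 140 kDa.

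Third, grow roots of all three genotypes with and without salt. Extract them directly into denaturing buffer and run the six samples side by side.

Fourth, make a second membrane for a phospho-specific antibody if you have one. A blank there would not establish that the kinase is missing. Avoid quenching with peroxide and reprobing, since the first antibody stays attached and can mask the second one's target.

Fifth, judge the new antibody by the deletion. A band in wild type and the intron mutant that disappears in the deletion supports specificity and reveals residual kinase. A band in all three points to cross-reactivity and would justify your complaint.

Finally, correct each band for loading and divide mutant by wild type. If protein persists, label the stock as potentially leaky in roots, with function untested, and use the deletion as your negative from then on.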